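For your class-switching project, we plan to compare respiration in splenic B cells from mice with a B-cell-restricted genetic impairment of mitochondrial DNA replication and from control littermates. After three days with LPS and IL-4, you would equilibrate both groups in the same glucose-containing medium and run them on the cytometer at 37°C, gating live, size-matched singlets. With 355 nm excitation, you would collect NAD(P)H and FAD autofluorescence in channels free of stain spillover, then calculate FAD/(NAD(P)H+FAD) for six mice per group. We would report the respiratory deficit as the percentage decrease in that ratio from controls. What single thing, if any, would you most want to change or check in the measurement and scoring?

Your design handles several likely problems. Matched medium and temperature limit rapid metabolic shifts, live and size gates reduce differences from death or poor blasting, and clean channels remove stain spillover. Six mice per group is reasonable for a substantial effect. Impaired electron transport should also make NADH accumulate and flavins become reduced, so a lower ratio is plausible.

The difficulty is converting that decrease into lost respiration. Suppose the two signals are equal in controls, giving 0.50, and complete respiratory arrest raises NAD(P)H by half while lowering flavin fluorescence by a quarter. The ratio becomes 0.33, so you would report a 33% deficit in cells that consume no oxygen through the respiratory chain. Triple the flavin detector gain and the same cells go from 0.75 to 0.60, a 20% deficit. These numbers are illustrative, but the dependence on instrument settings is built into the formula.

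Nor would fixing the gains solve it. The mitochondrial NADH pool turns over in seconds, so its level reflects the balance between production and oxidation. Over three days, your mutant cells have ample time to reduce substrate oxidation and rely more on glycolysis. If NADH production and oxidation both halve, respiration halves while fluorescence may barely move. Inhibitor and uncoupler endpoints would calibrate the redox range, but would still not give you a rate.

The one thing I would change is the measurement behind the respiratory claim: use oxygen consumption per viable cell from the same day-three cultures, subtracting what remains after rotenone and antimycin A, and calculate the percentage deficit from that. The fluorescence ratio can stand as a redox shift, but reporting it as lost respiration could misstate the deficit severalfold.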